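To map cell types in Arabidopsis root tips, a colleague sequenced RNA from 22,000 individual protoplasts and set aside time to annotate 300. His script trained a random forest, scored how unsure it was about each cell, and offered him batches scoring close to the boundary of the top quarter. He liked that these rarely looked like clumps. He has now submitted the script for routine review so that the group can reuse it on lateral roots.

Change the script to offer the most uncertain cells, and remove doublets in a separate pass beforehand. For every unlabeled protoplast, compute H = −Σ p log₂ p, where p runs over the forest's class probabilities. Annotate the ten largest values, update the forest, and loop until the budget is spent. Leftover clumps can be turned down as they appear.

His present rule samples around the 75th percentile. It looks prudent, but once data are cleaned it usually yields a poorer classifier than random annotation, whereas the extreme tail usually yields a better one. One unproven explanation is that scarce types and difficult boundaries lie above his band, so he passes over them every round. A random sample would at least place a quarter of its labels in the top quartile.

Before reuse, he should confirm the advantage in roots, especially if clumping is heavy or developing cells are hard to label, since the evidence does not cover those conditions. On an annotated root dataset, he can compare the revised script with random picks over about ten splits, holding label numbers equal and scoring balanced accuracy on withheld cells.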